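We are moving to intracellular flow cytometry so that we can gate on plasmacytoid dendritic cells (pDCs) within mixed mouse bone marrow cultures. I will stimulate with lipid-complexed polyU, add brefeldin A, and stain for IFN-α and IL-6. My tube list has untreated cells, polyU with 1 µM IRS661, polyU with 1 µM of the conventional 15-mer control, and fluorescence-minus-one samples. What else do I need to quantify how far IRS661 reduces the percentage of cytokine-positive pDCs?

You need a different control oligo and tubes that test it. A cytometer cannot tell which reagent made a cell produce cytokine. Your 15-mer can switch on IL-6 and IFN-α production in mouse pDCs at that concentration and heighten IL-6 responses to polyU, even when polyU-induced IFN-α looks normal. Any extra positive cells would be credited to inhibition by IRS661. The evidence is narrow, so add a 15-mer-only tube if you want to check.

Substitute 1 µM of scrambled IRS661, preserving length, base composition and phosphorothioate backbone. Disrupt the 5′ inhibitory motif, and introduce no CpGs or guanine runs.

Prepare vehicle, scramble and IRS661 tubes for each of medium, lipid only and complexed polyU, with identical brefeldin timing. Examine frequency and staining intensity for both cytokines. Across independent cultures, the scramble should give background staining without polyU and vehicle-like staining with it. Discard an activating scramble, and reduce the dose of a suppressive one, keeping IRS661 equimolar.

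After subtracting the unstimulated vehicle frequency, report 1 − (IRS661 frequency / vehicle frequency), and verify that referencing the scramble gives a similar value.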